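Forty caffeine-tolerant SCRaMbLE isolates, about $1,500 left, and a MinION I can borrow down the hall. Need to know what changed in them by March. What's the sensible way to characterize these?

I'd rank all forty by phenotype, check the leaders for rearrangements by PCR, then sequence the best eleven or so plus the parent on one MinION flow cell. Long reads suit SCRaMbLE because they resolve inversions and duplications that PCRTags miss.

First cure the Cre plasmid, freeze stocks, and compare growth with the parent in triplicate at zero and two or three caffeine concentrations. Some will probably drop out. Favor winners from independent inductions to avoid sequencing siblings.

Unless you also selected for a reporter of Cre activity, half or more could be unrearranged, even with a blank uninduced control. Recombination kills or slows many cells, favoring those that escape it. The fraction on caffeine is uncertain, so screen the top twenty beside the parent with primers flanking loxPsym sites. Favor isolates with changed bands, but sequence two or three strong negatives too, since PCR misses some events. If you can't borrow or afford the primers, use the shallow sequencing below as your screen.

Budget roughly $700 to $1,000 for the flow cell, $200 for extraction and confirmation primers, and the rest for library preparation. Check current prices now, because a whole barcoding kit could put you over. Ask the MinION's owners about buying a share of theirs, and about a wash kit.

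Extract DNA gently from Zymolyase spheroplasts, avoid bead beating, and quantify by Qubit. Rapid barcoding is simplest and cheapest, while native barcoding is better for yield and read length if you can borrow the enzymes. Aim for a read N50 of around 10 kb or more and 30 to 50x coverage. Twelve genomes at 40x need about 6 Gb, which is realistic for one cell. If enough pores remain, wash it and load the next twelve.

Map with minimap2 to a reference containing your synthetic chromosome, call rearrangements with Sniffles2, and inspect depth and loxPsym junctions in IGV. Assemble complicated cases with Flye. Check chromosome copy number and point mutations too, since caffeine tolerance can come from ordinary mutations affecting TOR signaling or drug efflux.

If you need something on all forty, 10 to 15x each should reveal most simple rearrangements, but you will need enough barcodes and will lose confidence in complex events. If nobody can share reagents, outsourced nanopore sequencing of your best six to eight is probably better value.

Allow two weeks for ranking, one for the PCR screen, two for sequencing and three for analysis and junction PCR. Spend any remaining time rebuilding the best recurring change in the parent to test whether it causes tolerance.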